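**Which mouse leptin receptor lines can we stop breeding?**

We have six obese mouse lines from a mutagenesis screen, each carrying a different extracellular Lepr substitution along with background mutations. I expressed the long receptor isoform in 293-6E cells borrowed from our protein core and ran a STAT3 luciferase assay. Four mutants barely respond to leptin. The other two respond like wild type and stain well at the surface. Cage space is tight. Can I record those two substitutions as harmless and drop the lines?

**Best answer**

Retest those two in a hypothalamic cell line and an unrelated non-production line, such as mouse fibroblasts, before dropping anything. Cells used for making protein can let a faulty receptor both reach the surface and signal, perhaps by folding it better than a neuron would. Your staining and luciferase results could therefore be reassuring for the same misleading reason.

Here is how I would run it.

1. Look at whether either substitution affects a glycosylation site, a cysteine or a buried position. That raises suspicion, but retest both regardless.
2. Put wild type, empty vector, known harmless substitutions and a leptin-binding mutant into each host. Add a mild folding or glycosylation mutant if you can find one. If that comes out normal, you cannot trust normal results from that host. Binding mutants tend to fail everywhere, so they won't warn you.
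3. Get wild type responding first. Lower the DNA until the signal is below saturation, starve the cells of serum, and keep some wells without leptin.
4. Use the same plasmids, reporter and timing throughout, and repeat the surface stain in each line.
5. Divide by your transfection control, then work out (mutant − empty vector)/(wild type − empty vector) separately for each host.
6. Let that host's harmless and defective controls define the pass mark. Two passes in the new lines justify "functionally normal", and two failures justify "damaging", whatever 293-6E says. Record a split as host-dependent and a borderline result as indeterminate, and keep those mice.
7. Follow up any disagreement by comparing the fraction of total receptor at the surface and the maturity of its glycans, for example with Endo H.

Support for this effect is sparse, assay differences may explain some of it, and the folding idea is unproven. Include a 293-6E plate in the same run and you can see whether the host matters for your receptor.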